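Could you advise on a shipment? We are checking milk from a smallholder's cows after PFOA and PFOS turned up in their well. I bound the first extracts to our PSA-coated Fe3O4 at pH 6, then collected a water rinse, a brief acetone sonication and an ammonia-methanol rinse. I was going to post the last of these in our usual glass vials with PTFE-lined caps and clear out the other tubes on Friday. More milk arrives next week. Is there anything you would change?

Yes, please rescue the acetone, because that is the one to post. Ammonia is needed to get PFAS off a weak anion-exchange cartridge, but your particles can let go of PFOA and PFOS during a 30-second acetone sonication. Your last rinse probably caught only what was left and could wrongly reassure the owner. Change the vials as well, to polypropylene without PTFE liners, since fluoropolymers can contaminate the sample.

Keep the other tubes for now. What is known comes from one laboratory's material, and I am inferring how your three rinses divide the analytes. You can settle it by putting a blank, a control milk and a spiked portion of that milk through your sequence. Analyse every liquid, and add the labelled standards only once the fractions are collected. If they go in first, they are lost alongside the analytes, and a poor fraction can appear to recover well. For each tube, subtract the unspiked amount from the amount found, divide by the amount added and multiply by 100, accounting for the aliquot you loaded.

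Here is how I would handle next week's milk:

1. Weigh out 2 g and add your labelled standards. Shake with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. Centrifuge, give the supernatant an hour at −20 °C, and filter it. This is your defatting step.
3. Add 19 mL of water to 1 mL of filtrate and bring it to pH 6.
4. Add 20 mg of particles, vortex for ten minutes, and pour off the liquid against a magnet.
5. Sonicate with 2 mL of acetone for 30 seconds. Going longer brings no dependable benefit.
6. Draw off the acetone, blow it nearly dry with nitrogen, and take it up in 200 µL of methanol.

Aim for 70–120% corrected recovery and a relative standard deviation below 20%. If you later add short-chain PFAS or neutral precursors, validate those separately.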